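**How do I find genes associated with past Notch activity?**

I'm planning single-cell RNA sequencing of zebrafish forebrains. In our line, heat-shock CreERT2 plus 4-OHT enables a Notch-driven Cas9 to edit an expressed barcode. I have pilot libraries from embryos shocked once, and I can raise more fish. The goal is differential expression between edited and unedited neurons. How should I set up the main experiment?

Simply splitting once-shocked cells by barcode dilutes your contrast, because many unedited cells probably never unlocked Cas9. Three spaced shocks barely help, while frequent pulses can roughly quadruple editing.

Shock at 8 hours post-fertilization (37°C, 35 minutes), then maintain 10 µM 4-OHT until about 52 hours. From 24 hours, thermocycle embryos individually in PCR tubes (100 µl, unheated lid) through 16 repeats of 25 minutes at 37°C and 45 at 28.5°C, refreshing after four.

Deletions grow, so keep short amplicons. Evidence is sparse, so first verify editing and survival against single-shock siblings.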